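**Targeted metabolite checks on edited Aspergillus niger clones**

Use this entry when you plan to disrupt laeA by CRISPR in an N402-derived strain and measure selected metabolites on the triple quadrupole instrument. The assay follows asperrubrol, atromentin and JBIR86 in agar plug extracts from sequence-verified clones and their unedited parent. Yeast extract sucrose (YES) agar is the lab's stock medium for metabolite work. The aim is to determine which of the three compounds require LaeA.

1. Grow clones and parent in triplicate on Czapek yeast autolysate (CYA) agar. Mutants lacking LaeA make little or none of these compounds there, but make all three on YES, so YES alone can suggest independence whichever detector you use.
2. Add YES and liquid nitrate minimal medium where possible, because dependence varies with the medium. The liquid shows the asperrubrol loss but misses the other two.
3. Calculate clone-to-parent peak ratios within each medium, because pooling can bury a loss.
4. Record a replicated CYA loss, confirmed by complementation, as dependence on CYA, even if the YES peak persists.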